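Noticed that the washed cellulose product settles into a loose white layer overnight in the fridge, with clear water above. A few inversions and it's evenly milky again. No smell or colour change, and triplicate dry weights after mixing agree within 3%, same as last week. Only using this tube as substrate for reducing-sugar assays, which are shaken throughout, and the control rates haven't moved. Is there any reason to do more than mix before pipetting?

No, mixing is all it needs. Insoluble cellulose normally settles overnight, and a loose layer that redisperses this easily, with steady dry weights and control rates, is behaving well. Just invert immediately before pipetting, and again every few aliquots during a long series so that the first and last assays get the same amount.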